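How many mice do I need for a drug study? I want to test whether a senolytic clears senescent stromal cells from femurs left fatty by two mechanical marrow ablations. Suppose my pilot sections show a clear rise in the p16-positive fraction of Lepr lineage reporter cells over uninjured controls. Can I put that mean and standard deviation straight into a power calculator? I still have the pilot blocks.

First restain the pilot for p16 with perilipin and LepR, and count adipocytes and stroma separately. In this injury model, adipocytes inherit the reporter from stromal precursors and can hold most of the p16 signal, so your pooled numbers could size the study around the wrong cells. For each mouse, calculate the p16-positive fraction among perilipin-negative, LepR-positive cells. If it exceeds controls and an arrest or DNA damage marker agrees, use its mean and standard deviation. If the excess belongs only to adipocytes, revise the study's question before ordering mice.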